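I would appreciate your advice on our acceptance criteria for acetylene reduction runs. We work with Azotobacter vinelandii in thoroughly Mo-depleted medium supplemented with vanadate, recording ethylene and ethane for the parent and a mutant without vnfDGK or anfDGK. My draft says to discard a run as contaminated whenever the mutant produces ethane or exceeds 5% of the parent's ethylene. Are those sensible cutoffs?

Those cutoffs would discard sound runs. Under these conditions the mutant can match its parent in ethylene output and ethane fraction, about 0.6%. It builds up NifDK and still has the genes for vanadium cofactor synthesis, so NifDK carrying FeV-co is a plausible source of both gases. Ethane alone cannot show that cells with alternative nitrogenases have crept in.

I would replace the rule with this plan.

1. Calibrate both strains over the parent's range, and judge background from cell-free vials.
2. Verify that ethane at 0.3% of ethylene would be detectable.
3. Judge strain identity by PCR and immunoblots. The mutant should contain NifDK and lack VnfK and VnfG.
4. Judge depletion by ICP-MS, aiming for cellular Mo below 0.7 pmol per mL at OD600 1. Multiply the measured amount by 0.2 nmol ethylene/min per pmol to estimate what residual Mo could support.

Run a pilot before fixing numerical limits, because the evidence is narrow. Establishing the cofactor would take a vanadium-free control and analysis of purified NifDK.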